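A microscopist would naturally assume that a low dose of actin stain merely reveals a cell's shape. Yet SiR-actin can produce membrane blisters and actin clumps in live HeLa cells, probably because it grips and stabilises filaments. Division timing may remain normal. Any reagent left on living cells can thus contribute to the behaviour being recorded, without obviously harming them.

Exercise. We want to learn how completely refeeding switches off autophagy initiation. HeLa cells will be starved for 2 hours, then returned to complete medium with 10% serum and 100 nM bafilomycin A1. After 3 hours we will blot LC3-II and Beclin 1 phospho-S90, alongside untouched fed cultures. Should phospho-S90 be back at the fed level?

Solution. The inhibitor is present throughout recovery, just as the stain is present throughout imaging. It may create a signal, as the stain creates blisters. Expect phospho-S90 to remain above the untouched level, which could be misread as a lasting memory of starvation.

This expectation rests on a specific fact: 100 nM bafilomycin for 3 hours induces S90 phosphorylation even in cells that were never starved. N-acetylcysteine prevents it, making reactive oxygen species the probable cause. The size of the effect during refeeding needs measuring.

Collect fed, starved and refed cultures without the drug, and judge recovery from their ratios of phospho-S90 to total Beclin 1. Keep the treated refed dish for LC3-II flux, and add a continuously fed dish with bafilomycin to see how large a band the drug makes by itself.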